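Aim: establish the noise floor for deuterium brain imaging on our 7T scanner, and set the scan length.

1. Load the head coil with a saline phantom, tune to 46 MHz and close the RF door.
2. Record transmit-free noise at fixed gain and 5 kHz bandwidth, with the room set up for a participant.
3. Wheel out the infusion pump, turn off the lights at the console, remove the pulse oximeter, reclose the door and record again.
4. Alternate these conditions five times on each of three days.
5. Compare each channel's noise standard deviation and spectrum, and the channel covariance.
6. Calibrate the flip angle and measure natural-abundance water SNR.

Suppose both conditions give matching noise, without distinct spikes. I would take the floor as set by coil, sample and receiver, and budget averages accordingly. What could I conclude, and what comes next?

The noise we digitise is a sum of thermal noise from the saline and coil, receiver noise, and whatever the coil picks up from the room. Our comparison reveals only the contributions that change between conditions, so we need to ask what actually changes.

The pump and oximeter physically leave, so matching noise reasonably clears them, provided they were running beforehand. Drift is unlikely to hide a difference across repeated alternations on three days. The lights are another matter. Switching them off at the console may only command zero output while their drivers and power supplies stay energised. Those, along with any fixed cameras, displays or emergency lighting, could radiate equally in both conditions. The RF door cannot exclude sources inside the room, and equipment that is quiet near the 300 MHz proton frequency need not be quiet at 46 MHz.

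Would the spectra give such a source away? Not necessarily, because we are viewing only 5 kHz. Switching electronics can spread interference over a much wider band, which would look flat in our window, just like thermal noise. Strong correlation between channels would be a hint, but coil coupling and shared sample noise also produce correlation, and a constant source leaves the two covariance matrices matching. The water SNR then inherits the same floor, so it provides no independent check.

This matters because averaging time scales with noise variance. If interference raised the standard deviation by 40%, we would budget roughly twice the necessary scan time.

I would conclude only that the removed devices and the console switch make no detectable difference. I am confident that persistent interference remains untested, though unsure whether it is present. Before fixing scan length, I would add two checks. First, repeat the recording with lighting supplies and other nonessential room electronics isolated at the mains. Second, record with the loaded coil inside an RF screen, confirming unchanged tuning and matching. If neither lowers the noise, we can reasonably budget from that floor.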